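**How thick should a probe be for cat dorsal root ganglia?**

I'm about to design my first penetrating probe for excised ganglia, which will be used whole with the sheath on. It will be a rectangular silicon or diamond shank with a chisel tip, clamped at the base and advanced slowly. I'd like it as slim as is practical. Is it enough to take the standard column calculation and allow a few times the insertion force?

That depends on the end condition, which changes the answer about eightfold. The usual choice is a pinned tip, K = 0.7, and it is too optimistic for this tissue. With shanks 11–15 µm thick, 65 µm wide and 1.5 mm long, expect anywhere from about a fifth to more than half of slow insertions to fail, even with a three- to fivefold margin on paper.

Use K = 2, for a free tip, in P = π²EI/(KL)², and make P at least about three times the penetration force F. Nobody has pinned down the smallest margin that works, but this one gives reliable entry.

For a rectangle, I = wt³/12, so the thickness you need is

t = [144FL²/(π²Ew)]^(1/3),

where L is unsupported length, E is Young's modulus and w is width.

At 65 µm wide and 15–50 µm thick, F is roughly 10–30 mN, with thicker shanks toward the top. Taking 25 mN, a 1.5 mm silicon shank (169 GPa) needs about 42 µm. Measure your own F with a shank too stiff to buckle, put it into the formula, and round the thickness up.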